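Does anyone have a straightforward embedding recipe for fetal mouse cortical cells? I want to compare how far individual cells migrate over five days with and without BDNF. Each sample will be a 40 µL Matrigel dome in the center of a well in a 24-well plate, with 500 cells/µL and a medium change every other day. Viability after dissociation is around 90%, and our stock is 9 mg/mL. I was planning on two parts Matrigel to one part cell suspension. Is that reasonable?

Keep the final protein concentration above the usual firm-gel minimum of 3-4 mg/mL. Your plan gives 9 × 2/3 = 6 mg/mL, so go ahead.

Rich mixes can cause trouble when fetal cells are packed at around 500,000/µL into a small cavity in living cortex. There they may give uneven grafts with gaps against the host, and 1 part Matrigel to 4 parts medium is a sensible start, possibly because cells and walls lend support. That advice has thin, mixed backing, and anyone grafting should test nearby ratios. Your domes stand free on a plate and contain a thousandth of that cell density, so the gel must bear its own weight and survive feeding.

1. Thaw the Matrigel overnight on ice in the refrigerator. Chill your tubes and tips, and warm the plate to 37 °C.
2. Prepare the cells at 1,500 viable cells/µL in cold medium.
3. For twelve domes with some to spare, combine 400 µL Matrigel with 200 µL suspension. Mix slowly on ice to avoid bubbles.
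4. Place 40 µL in the middle of each dry well, clear of the sides. Remix the tube gently as you go so that each dome gets about 20,000 cells.
5. Leave the plate in the incubator for about 30 minutes to set.
6. Add enough warm medium to cover each dome, about 600 µL, aiming at the side of the well. Include BDNF or vehicle as assigned.
7. Feed with warm medium, keeping the tip away from the gel.
8. Image often enough to follow individual cells, and track only those within the gel, since cells on the plastic move differently.

Use the same lot and concentration for both conditions, because matrix density affects migration. Before the real run, take a few spare domes through two medium changes and confirm that they stay attached and keep their shape.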